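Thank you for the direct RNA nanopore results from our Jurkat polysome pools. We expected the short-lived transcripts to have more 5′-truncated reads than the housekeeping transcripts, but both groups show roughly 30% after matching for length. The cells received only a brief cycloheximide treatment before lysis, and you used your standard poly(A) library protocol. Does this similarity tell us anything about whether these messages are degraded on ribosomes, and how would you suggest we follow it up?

Unfortunately, the similarity says little either way. Direct RNA sequencing starts at the 3′ end, so RNA breakage and prematurely ended reads both look like 5′ truncation, and that background could explain most of the 30%. The poly(A) protocol also misses deadenylated intermediates, and XRN1 clears its substrates so quickly that faster decay need not leave many more fragments. Meanwhile, transcription keeps replenishing full-length mRNA.

I would first check the existing reads for shorter poly(A) tails on truncated molecules than on full-length ones from the same gene, which would hint at real decay. If the calibration RNA was included, its truncation rate gives a rough technical baseline.

The best follow-up is 5PSeq on input and polysome RNA, with rRNA depletion, UMIs and three biological replicates. It captures 5′ monophosphate ends, and three-nucleotide periodicity with a peak about 17 nucleotides before stop codons would support decay on ribosomes. Include cells without cycloheximide pretreatment, since even brief exposure shifts ribosomes and can stabilize messages, and add an intact capped spike-in at lysis to measure handling damage.

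If you need isoforms and tail lengths, use nanopore with a 5′ adapter ligated to mark true ends. For a few candidates, ligation-mediated 5′ RACE across the gradient is cheaper, with a puromycin control to confirm that the fragments move with ribosomes.

To enrich fragments of your shortest-lived candidates, try stopping transcription with 5 µg/ml actinomycin D for one half-life, then freezing ribosomes with 100 µg/ml emetine for ten minutes. This may not work in Jurkat cells, so compare with emetine alone and check that polysome profiles hold. Enriched fragment levels won't measure decay rates.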